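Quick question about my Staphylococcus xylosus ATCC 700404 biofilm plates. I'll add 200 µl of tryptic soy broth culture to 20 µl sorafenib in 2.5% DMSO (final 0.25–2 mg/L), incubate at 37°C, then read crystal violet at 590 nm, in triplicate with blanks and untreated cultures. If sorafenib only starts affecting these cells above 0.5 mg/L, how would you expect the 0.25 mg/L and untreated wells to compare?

Crystal violet stains the cells and matrix that remain attached after washing, so the blank-corrected absorbance at 590 nm is a measure of biofilm biomass. Two sets of wells will differ only if something changes how much the bacteria grow or how well they stick. On your assumption, sorafenib at 0.25 mg/L does neither, since that is half the concentration above which it starts to act.

That leaves what goes in with the drug. I'd wonder about the DMSO, because it can alter biofilm formation and your untreated cultures may not contain any. But 20 µl of 2.5% in a final 220 µl comes to about 0.23%. Staphylococci generally tolerate that well, and substantial effects on growth or attachment usually need concentrations around the percent range or higher. The addition also dilutes the broth and inoculum by about 9%, if the untreated wells aren't topped up. That is a small fraction of one doubling, and the total nutrient in each well is unchanged. Neither should shift the reading by much against the ordinary scatter from washing and staining, which is often roughly 10–20% between wells.

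So I'd expect the 0.25 mg/L wells to look essentially like the untreated ones, with similar purple staining and blank-corrected readings near 100% of control. The triplicates should overlap, with either mean slightly higher by chance, and any real drug effect should appear only at your concentrations above 0.5 mg/L.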